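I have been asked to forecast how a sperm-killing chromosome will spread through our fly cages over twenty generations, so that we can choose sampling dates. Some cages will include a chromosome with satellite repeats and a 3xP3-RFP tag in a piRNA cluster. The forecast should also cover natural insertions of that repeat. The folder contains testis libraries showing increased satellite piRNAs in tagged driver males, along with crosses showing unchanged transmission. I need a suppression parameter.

Ordinarily I'd enter zero, but that could build a false negative into every forecast for natural insertions. The tag's strong promoter may mask suppression despite abundant RNAs. Evidence for this is sparse, so I'll request a direct check: excise the tag, verify the remaining insert by PCR, and remeasure transmission against matched tagged and parental males. Untagged insertions get the new estimate. I'll also seek corroboration by boosting the native satellite, accepting Kipferl mutants only once replicated sequencing shows more satellite piRNAs in our driver genotype's testes. Until then, the parameter stays provisional.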